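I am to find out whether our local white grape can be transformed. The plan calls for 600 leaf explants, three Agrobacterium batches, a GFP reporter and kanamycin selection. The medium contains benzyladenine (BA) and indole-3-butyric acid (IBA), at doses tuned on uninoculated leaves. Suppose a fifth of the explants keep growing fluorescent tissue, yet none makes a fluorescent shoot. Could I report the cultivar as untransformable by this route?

Failed gene delivery is the obvious suspect, but tissue that keeps growing and glowing would clear it.

What bothers me is that the conditions were picked using cells spared the treatment my real subjects will undergo. A test like that shows what untreated cells want, and treated survivors may want something else. Our medium earned its place on leaves that met neither bacteria nor kanamycin, while every shoot I need must come from a cell that met both. In grapevine, a medium can regenerate nearly all ordinary explants and still give no transgenic plants. Nobody knows why. So my zero could understate what the cultivar can do, and my report might get a usable variety dropped. I could conclude only that it failed on this medium.

Before saying more, I need to screen media again on inoculated explants under selection, changing the auxin itself as well as its dose. One cultivar responds to indole-3-acetic acid (IAA) although extra IBA does nothing for it. Its best combination seems to be near 2.5 mg/L BA and 0.4 mg/L IAA, but the evidence is thin and ours may differ. I'll cross 1.5, 2.0, 2.5 and 3.0 mg/L BA with both auxins at 0.1–0.5 mg/L, moving by 0.1. Explants will stay on their assigned combination from preculture until shoots form, and I'll score independent GFP-positive shoots per explant inoculated.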